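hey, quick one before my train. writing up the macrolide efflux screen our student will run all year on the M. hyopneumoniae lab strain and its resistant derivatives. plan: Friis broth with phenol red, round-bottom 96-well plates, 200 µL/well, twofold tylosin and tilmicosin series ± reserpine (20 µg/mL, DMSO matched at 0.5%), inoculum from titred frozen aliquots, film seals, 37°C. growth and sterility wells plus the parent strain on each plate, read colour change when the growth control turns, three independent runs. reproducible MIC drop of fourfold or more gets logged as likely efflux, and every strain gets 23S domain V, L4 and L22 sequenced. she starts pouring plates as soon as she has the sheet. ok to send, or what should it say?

Let's start with what the reserpine test needs in order to work. The 20 µg/mL dose comes from walled, fast-growing bacteria such as staphylococci and pneumococci, where it generally leaves growth alone. We are giving it to a slow, fastidious organism whose only barrier is a membrane built largely from borrowed lipids. Days of exposure to a lipophilic compound could slow its growth or acid production without involving any macrolide pump.

That matters because our endpoint is acid production by a deadline. If reserpine wells run late, partly inhibited cultures will still be red when the ordinary growth control turns, and we could record a fourfold drop that repeats in all three runs. Matched DMSO only covers the solvent. The parent helps, but resistant derivatives with costly ribosomal mutations may be slowed more. Sequencing cannot settle it either, since target mutations and efflux can coexist. As written, no well clearly tests reserpine without antibiotic.

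Could the serum in Friis broth bind enough reserpine to protect the cells? Possibly, but we cannot assume so. Binding could also hide real efflux, although you are only logging positives, so I would not alter a medium the organism needs. Macrolide potency depends on pH, but both arms start in the same broth. Film seals limit evaporation and colour drift from gas exchange, and titred aliquots take care of the inoculum.

I would send it with one addition. Have her include reserpine-only wells, at 20 µg/mL with no macrolide, for every strain on every plate, and count an MIC drop only if those wells turn in step with that strain's DMSO growth control. She should run this comparison before pouring in bulk and, if there is a lag, lower the reserpine to the highest concentration that causes none. I can't say whether this dose will slow your strains, but I am confident that without those wells we risk spending a year logging mild toxicity as efflux.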